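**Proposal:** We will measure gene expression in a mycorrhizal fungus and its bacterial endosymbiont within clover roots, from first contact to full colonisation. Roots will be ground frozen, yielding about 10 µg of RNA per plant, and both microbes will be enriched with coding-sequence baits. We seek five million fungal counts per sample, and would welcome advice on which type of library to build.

**Review:** The same enrichment is being applied to two dissimilar partners, one of the hardest samples being the earliest, when both are rare. In such designs, good purity for one partner can conceal poor purity for the other, whose share of the data is then spent on background.

I would watch the fungus. With nematodes in insects, capture from total RNA can leave just 20-30% of mapped reads countable, amid abundant multimapping rRNA, even when the endosymbiont reaches about 90%. Scarcity makes it worse. Nobody has established why, results differ among laboratories, and fungi may behave differently. A similar loss here, though, would make the first-contact transcriptome look falsely simple.

Please don't treat capture as a replacement for poly(A) selection. Specify poly(A)-selected libraries for the fungus, provisionally at 50% coding, and total RNA libraries for the bacterium. Add a first-contact pilot comparing both fungal preparations, mapped against plant, fungus and bacterium together with multimappers retained. Then cost the sequencing from that pilot. If half the reads are fungal and half of those are coding, request 20 million per sample, plus a margin for duplicates.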